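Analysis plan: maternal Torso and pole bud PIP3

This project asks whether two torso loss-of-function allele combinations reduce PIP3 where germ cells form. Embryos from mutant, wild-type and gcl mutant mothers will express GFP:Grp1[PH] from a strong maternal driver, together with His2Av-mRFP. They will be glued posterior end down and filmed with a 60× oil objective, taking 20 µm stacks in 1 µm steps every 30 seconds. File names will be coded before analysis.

A quick reading of polar brightness could report that losing Torso leaves PIP3 unchanged or even raises it. The overexpressed reporter can persist and broaden at mutant poles, conceivably because it settles on other lipids. A frame chosen too early could also suggest no effect, as GCL already degrades Torso in normal buds and leaves little signal to lose.

Our endpoint is therefore the bud membrane-to-cytoplasm ratio at cycle 10 metaphase.

1. We will set that metaphase to time zero and analyze from −300 seconds.
2. Buds and nuclei will be segmented in three dimensions. Cytoplasm is the eroded bud without its nucleus. Membrane is the shell between the dilated and eroded outlines, restricted to pixels exceeding 105% of the perinuclear cytoplasmic mean.
3. Ratios of raw mean intensities will be averaged across buds, giving one value per embryo per frame.
4. We will display complete curves and compare embryos at zero by Mann–Whitney test.

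Because the supporting evidence is slim, we will verify that gcl mutants read high, vary the threshold, and process a general membrane marker identically. A parallel change in that marker would suggest geometry.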